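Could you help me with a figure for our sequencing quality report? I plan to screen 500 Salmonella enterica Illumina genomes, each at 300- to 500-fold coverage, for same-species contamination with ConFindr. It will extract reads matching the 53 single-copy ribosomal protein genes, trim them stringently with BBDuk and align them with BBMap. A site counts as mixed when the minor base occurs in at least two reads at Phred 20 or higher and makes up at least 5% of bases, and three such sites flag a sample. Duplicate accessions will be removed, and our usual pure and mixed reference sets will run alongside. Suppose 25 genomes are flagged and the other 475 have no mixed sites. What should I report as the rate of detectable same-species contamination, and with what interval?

Report 5.0% (25 of 500), with a 95% Wilson confidence interval of 3.4% to 7.3%.

Each genome gives one yes-or-no result, and duplicates will have been removed, so a binomial interval is appropriate. Wilson's method suits a proportion this close to zero better than the symmetric normal approximation. The exact Clopper–Pearson interval is almost identical, at 3.3% to 7.3%.

At this depth, it is natural to ask whether sequencing errors could accumulate into apparent second alleles. If two reads were the only requirement, they could. However, your 5% requirement rises with coverage, so a site needs roughly 15 to 25 reads carrying the same minor base. Phred 20 corresponds to a 1% error rate, shared among three wrong bases, and most retained bases will be much better than that. Even at that limit, you would expect only one or two reads with a particular wrong base. The chance of reaching 5% is negligible, even across roughly 20 kb of ribosomal protein genes in 500 genomes, and a flag requires three such sites.

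Your supposed results also fit this reasoning. If errors, including recurrent ones tied to sequence context, were reaching the threshold, you would expect many genomes with one or two mixed sites. Instead, 475 genomes at the same depth have none. The pure and mixed reference sets provide a direct check in the same analysis, and there is no reason to downsample or adjust the count.

The caption could read: "Same-species contamination was detected in 25 of 500 Salmonella enterica genomes (5.0%; 95% Wilson CI 3.4–7.3%). Samples were flagged by ConFindr when at least three sites in the 53 ribosomal protein genes had a minor base supported by at least two reads at Phred 20 or higher and making up at least 5% of bases."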